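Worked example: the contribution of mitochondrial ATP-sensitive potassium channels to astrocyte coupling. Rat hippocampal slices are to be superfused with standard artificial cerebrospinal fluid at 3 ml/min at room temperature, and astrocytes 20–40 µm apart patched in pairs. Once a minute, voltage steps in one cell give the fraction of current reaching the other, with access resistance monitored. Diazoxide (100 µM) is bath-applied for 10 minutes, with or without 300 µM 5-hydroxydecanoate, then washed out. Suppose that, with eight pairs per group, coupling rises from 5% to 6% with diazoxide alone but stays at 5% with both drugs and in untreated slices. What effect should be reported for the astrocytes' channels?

If I imagine this result later proving misleading, the first unseen step I would examine is where the drugs acted. Both reach neurons as well as astrocytes, so a neuronal effect blocked by 5-hydroxydecanoate could pass every planned control. Diazoxide can open neuronal potassium channels, reducing firing and thus the potassium and transmitter reaching astrocytes.

For that to explain the result, there would need to be enough ongoing activity for its suppression to raise coupling by a fifth. These are unstimulated slices in standard solution at room temperature, where spontaneous firing is generally low. Moreover, neuronal activity and raised extracellular potassium tend to enhance astrocyte coupling, so quieting neurons would more readily lower it. I consider this route possible but unlikely to account for the increase.

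I would next ask whether the measured fraction could rise without the junctions changing. Astrocytes are very leaky, so current transfer depends on access resistance and membrane conductance as well as junctional conductance. Access is monitored, however, and the flat untreated group argues against drift. Opening surface potassium channels would divert more current away from the neighbour, again giving the wrong direction.

Finally, both compounds have other mitochondrial actions: diazoxide can inhibit succinate dehydrogenase, and 5-hydroxydecanoate can enter fatty acid metabolism. An alternative explanation would need those actions to raise coupling and then cancel that rise. I cannot exclude this, so the channel assignment remains pharmacological, but nothing here favours it over the intended mechanism.

I would report that diazoxide increased astrocyte electrical coupling from 5% to 6%, which is one percentage point or about 20% relative to baseline, and that 5-hydroxydecanoate prevented the increase. The likeliest reading is that activating the astrocytes' mitochondrial ATP-sensitive potassium channels modestly enhances coupling. The 20% describes the response to activation and does not measure the channels' share of resting coupling.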